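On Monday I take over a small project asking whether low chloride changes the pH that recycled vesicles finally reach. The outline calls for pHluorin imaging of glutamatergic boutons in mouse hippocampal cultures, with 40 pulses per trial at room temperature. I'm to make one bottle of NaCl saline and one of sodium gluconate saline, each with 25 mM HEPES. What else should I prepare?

Gluconate in 25 mM HEPES leaves these vesicles incompletely reacidified, which low chloride alone does not do. Gluconate's own buffering may contribute. Since normal chloride allows full recovery in the same buffer, my two matched bottles would suggest a requirement that isn't there.

Dropping HEPES to 5 mM removes the plateau, as does using methanesulfonate at 25 mM HEPES, although acidification stays slow either way. I'll prepare both, run each against chloride saline with equal HEPES, and put only their shared slowing down to chloride.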